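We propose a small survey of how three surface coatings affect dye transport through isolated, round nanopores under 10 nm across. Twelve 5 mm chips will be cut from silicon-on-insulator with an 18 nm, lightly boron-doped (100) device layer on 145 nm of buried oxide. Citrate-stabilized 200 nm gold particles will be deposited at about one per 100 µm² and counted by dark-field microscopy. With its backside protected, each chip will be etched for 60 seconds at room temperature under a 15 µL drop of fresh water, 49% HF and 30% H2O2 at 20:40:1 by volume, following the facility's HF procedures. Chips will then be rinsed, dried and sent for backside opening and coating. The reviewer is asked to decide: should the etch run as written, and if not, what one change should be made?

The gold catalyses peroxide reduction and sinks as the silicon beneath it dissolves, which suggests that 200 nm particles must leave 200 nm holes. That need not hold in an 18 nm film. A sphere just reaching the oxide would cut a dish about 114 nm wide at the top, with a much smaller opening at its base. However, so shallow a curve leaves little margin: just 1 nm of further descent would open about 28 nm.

Does the particle actually keep descending? That figure assumes that the silicon goes on conforming to a sphere moving straight down after breakthrough, and nothing in the proposal tests this. The gold might instead lose contact, lodge or move along the film. Each would leave a different opening, so the calculation alone cannot justify smaller particles, and the recipe gives no obvious warning of which to expect.

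The outcome has been observed experimentally in ultrathin silicon, though the data are sparse, and could not be predicted from these dimensions. The width limits itself to under 10 nm even beneath 200 nm gold, but the length depends on the peroxide. Near the proposed 160 mM, particles move sideways and cut slits up to micrometers long, although the bath is strongly HF-rich. Near 20 mM, they detach and leave round pores roughly 5 nm wide. Surplus oxidant sustaining lateral etching is the suspected explanation.

The etch should not run as written. The one change is to reduce the peroxide to about 20 mM by mixing water, HF and H2O2 at 160:320:1. The 60 second etch and the easily counted 200 nm gold can stay. Because this setting is specific to such films in concentrated HF, one chip should first be surveyed by scanning electron microscopy over several micrometers, where any slits would be evident.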